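How many functions does one alteration remove? Immunologists deplete the trafficking protein Sec22b to block one delivery route used in antigen presentation. A class of endosomes that also supports presentation can nearly vanish too, possibly through misrouting, so the route may receive undue credit.

Likewise, the S94A mutation separates the gene regulator YAP from its partner TEAD, but also loosens its association with another, SRF. Responses needing SRF then appear to need TEAD. In both cases, two losses are counted as one.

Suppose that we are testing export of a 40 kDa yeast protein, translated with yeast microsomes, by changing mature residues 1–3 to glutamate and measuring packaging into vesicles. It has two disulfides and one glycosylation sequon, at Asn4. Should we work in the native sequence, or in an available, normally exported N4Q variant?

The edit borders a second functional site, and neighbouring functions can fail together. Here the glycan corresponds to the endosomes or SRF: any effect of losing it would be charged to the export motif.

Acidic residues between a cleavage site and a closely following sequon can prevent glycosylation while cleavage proceeds. Laboratories report mixed results, so in yeast this is only a suspicion. Choose N4Q, comparing intact and acidic motifs where neither has a glycan to lose. Before extending the conclusion to the native sequence, run all four constructs after proteinase K treatment, with and without Endo H. An unglycosylated acidic mutant should match its N4Q counterpart, about 2–3 kDa below wild type, and stay put on digestion.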